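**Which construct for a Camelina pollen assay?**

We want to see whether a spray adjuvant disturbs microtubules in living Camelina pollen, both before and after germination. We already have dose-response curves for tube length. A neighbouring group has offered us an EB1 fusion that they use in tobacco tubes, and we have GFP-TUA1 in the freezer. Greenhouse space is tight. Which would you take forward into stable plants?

**Accepted answer**

I would give the space to LAT52::mCherry-MBD, the MAP4 microtubule-binding domain with an N-terminal tag. In Camelina's relative Arabidopsis, it labels grains and tubes, and moderate expression leaves germination, growth and fertility normal. Tagged tubulins mostly give haze in those grains, even pollen isoforms under their own promoters in matching mutants. EB1 fusions fail there too, so success in tobacco is no guarantee. Either of your constructs could make untreated pollen look already depolymerized.

Results vary between labs, and a new species needs its own validation:

1. Verify the domain's source, since conventional MAP4 is mammalian but the pollen marker was described as Arabidopsis-derived.
2. Keep moderately bright lines showing filaments at both stages, and make them homozygous.
3. Compare them with anti-β-tubulin staining of untransformed Camelina, dropping any with extra bundling.
4. Check germination, elongation and seed set.
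5. Try 1.5 μM oryzalin for about 15 minutes as your depolymerization control.

Then image your adjuvant series. Your length curves cannot settle the question, because tubes can grow almost normally without microtubules.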